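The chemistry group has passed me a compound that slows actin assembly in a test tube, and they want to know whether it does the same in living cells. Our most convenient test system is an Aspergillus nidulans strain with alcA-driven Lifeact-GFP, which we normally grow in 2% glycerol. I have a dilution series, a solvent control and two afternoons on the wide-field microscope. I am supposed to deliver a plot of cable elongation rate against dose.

Lifeact stabilizes the cables it labels, so measured rates depend on how much the cell makes. Even glycerol lets alcA produce enough to slow elongation about sixfold, which could mask this compound's effect. I will therefore grow and image the hyphae in minimal medium with 2% threonine plus 0.01% glucose. Inducer with a trace of repressor gives less Lifeact than glycerol does, yet cables remain visible. Evidence for the recipe is thin and some slowing may persist, so before dosing I will check that solvent controls elongate at roughly 0.4–0.6 µm/s.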